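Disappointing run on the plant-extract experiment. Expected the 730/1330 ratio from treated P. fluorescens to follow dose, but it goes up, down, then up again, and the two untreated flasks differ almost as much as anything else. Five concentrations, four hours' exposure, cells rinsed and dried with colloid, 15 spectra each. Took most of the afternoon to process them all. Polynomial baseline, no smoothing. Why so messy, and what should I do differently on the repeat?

Most likely, variation between flasks and preparations is larger than any dose effect. With the untreated flasks that far apart, the zigzag may mean nothing, and 15 spectra from one flask still count as one biological replicate.

In order of likelihood, I would address these:

1. Handling probably differed between samples. Both bands come largely from purines that cells release after washing, so waiting time and density matter. Split one culture across all doses, wash three times, adjust to the same OD (say 0.3), and add silver after a fixed interval.
2. Dried spots are uneven. Use one colloid batch and mixing ratio, make three 2 µL spots per sample, and map the same region of each, in random sample order.
3. The ratio may be insensitive or unstable. Adenine contributes to both bands, so they can rise and fall together, while a polynomial baseline can distort the crowded 1330 region. Try integrated areas with fixed local baselines, and inspect each band separately. Skipping smoothing is fine.
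4. Residual extract may add bands or alter aggregation. Include extract with colloid, plus cells washed immediately after adding the top dose. Keep the solvent concentration equal throughout.

Before growing anything, plot all the individual ratios by flask. Wide scatter within flasks points to spotting or processing, whereas tight but separated groups point to differences between cultures or preparations. Script the processing now so the repeat takes minutes.

Next, run a small pilot with one untreated culture divided into three separately washed portions. Once those agree, test a solvent control and low, middle and high doses on three separate days, comparing each with that day's control. Take plate counts at four hours to check that the extract is doing something.

If counts change but the ratio stays flat, examine the whole spectrum, as this ratio may simply be the wrong readout.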